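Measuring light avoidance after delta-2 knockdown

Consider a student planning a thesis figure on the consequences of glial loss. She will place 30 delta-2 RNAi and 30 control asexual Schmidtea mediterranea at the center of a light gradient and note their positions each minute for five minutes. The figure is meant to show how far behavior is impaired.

The figure needs two panels, one recorded at rest and one after 20 minutes of orbital shaking at 50 to 100 rpm under direct light, without warming. Rested knockdowns trail controls only slightly, so the first panel alone understates the impairment. Stimulated knockdowns reach the dark late or fail altogether, while controls keep their usual pace. The absence of glia most likely accounts for this, with a possible contribution from delta-2 silencing in other tissues. The student should retain all nonarrivals and base her conclusion on the difference between the groups' before-to-after changes.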